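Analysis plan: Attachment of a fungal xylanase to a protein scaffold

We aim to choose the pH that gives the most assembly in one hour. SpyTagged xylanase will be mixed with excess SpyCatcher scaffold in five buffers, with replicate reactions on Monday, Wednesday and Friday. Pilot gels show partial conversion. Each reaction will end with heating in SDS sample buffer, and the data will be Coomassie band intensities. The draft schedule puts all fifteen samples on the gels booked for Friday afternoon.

We will replace the Friday booking with a fresh gel each day. Boiling may not permanently stop coupling, possibly because some SpyCatcher refolds, so stored samples could overstate assembly. Reboiling cannot reverse this.

At one hour, we will add SDS buffer, heat at 95 °C for five minutes and run the gel immediately. Coupling is 1 − U/U0, where U is unshifted xylanase intensity and U0 is an equally loaded unreacted reference.

Evidence for the storage effect is limited, so we will allow storage only if stored and fresh aliquots of an incomplete reaction agree, and separately denatured partners stored together form negligible conjugate.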